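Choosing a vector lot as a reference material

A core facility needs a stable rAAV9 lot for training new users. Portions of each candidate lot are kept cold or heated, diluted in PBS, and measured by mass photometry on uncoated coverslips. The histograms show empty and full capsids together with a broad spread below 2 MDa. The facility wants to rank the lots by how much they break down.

Such spreads can arise when intact capsids repeatedly touch and leave glass, which buffer blanks cannot reproduce. Heating can make VP1/VP2-containing capsids stick, so damaged lots may look cleaner. This explanation is inferred from rAAV8, so check it for rAAV9. Plot signed histograms and calculate U = unbinding/(binding + unbinding) in mirrored capsid windows. Suspect background if counts on both sides of zero track U. Confirm fragments by sedimentation velocity and genome-sized peaks with nuclease. Because full capsids may disappear preferentially, attribute rising empty fractions to ejection only with empty-free starting material or an internal standard.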